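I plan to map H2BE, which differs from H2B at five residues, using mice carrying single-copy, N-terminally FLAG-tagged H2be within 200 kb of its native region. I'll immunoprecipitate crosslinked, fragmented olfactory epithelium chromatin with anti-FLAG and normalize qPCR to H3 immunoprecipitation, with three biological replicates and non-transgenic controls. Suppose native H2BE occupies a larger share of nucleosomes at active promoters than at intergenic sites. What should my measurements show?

Crosslinking holds histones on the DNA they occupy, and immunoprecipitation recovers the fragments carrying the chosen epitope. Anti-FLAG recovery at a locus therefore reflects how often tagged H2BE is present there, without needing an antibody to distinguish two nearly identical histones. H3 is present in essentially every nucleosome, so its recovery tracks overall nucleosome occupancy. Dividing FLAG by H3 gives a relative measure of H2BE per nucleosome. This is useful at active promoters, where nucleosome depletion could otherwise mask enrichment of the variant.

For the result to reflect native H2BE, the tagged protein must be made in the right cells, in similar amounts, and be deposited in the same way. A single copy surrounded by 200 kb of native sequence should retain normal regulation and avoid heavy overexpression. Could the tag itself redirect the protein? FLAG is only eight residues long and sits on the flexible N-terminal tail, away from the histone fold that pairs with H2A and assembles into the nucleosome. Histones generally tolerate such small tags, and there is no particular reason here to expect altered targeting. Competition from untagged H2BE, or a difference in efficiency between the two antibodies, would scale the signal at both kinds of site and leave their order intact.

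You should see a higher FLAG/H3 ratio at active promoters than at intergenic sites in the transgenic mice, with the same direction across replicates if the difference comfortably exceeds qPCR and sampling noise. Non-transgenic controls should give normal H3 recovery but only background FLAG signal at both. The promoter-to-intergenic fold difference will approximate the relative enrichment of H2BE per nucleosome, averaged over the tissue, although the ratios are not absolute percentages of nucleosomes.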